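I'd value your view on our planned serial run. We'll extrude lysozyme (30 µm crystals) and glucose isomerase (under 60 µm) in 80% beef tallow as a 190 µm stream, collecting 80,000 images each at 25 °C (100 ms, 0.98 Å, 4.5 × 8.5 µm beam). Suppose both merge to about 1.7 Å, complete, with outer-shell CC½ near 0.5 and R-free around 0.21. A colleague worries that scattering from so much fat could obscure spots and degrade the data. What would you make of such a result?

I'd take that as two good room-temperature datasets, and as evidence that tallow works as a carrier for these crystals.

The worry about the fat is reasonable on geometry alone. Through the middle of a 190 µm stream, the beam crosses roughly five times as much carrier as lysozyme crystal, and at least twice as much as glucose isomerase crystal. Solid fat will add background, including rings at low resolution and around 4 to 4.5 Å.

But would that be enough to spoil the data? Bragg spots are sharp, integration subtracts the local background, and merging many observations averages down the remaining noise. Serious interference would show up as poor completeness, weak correlations or trouble refining. Your statistics already include the cost of the tallow, and an outer-shell CC½ near 0.5 means there is real signal at 1.7 Å. An R-free around 0.21 is normal there, and you have it for two different proteins.

A thinner stream might gain a little resolution, but I'd happily use both structures as they stand.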